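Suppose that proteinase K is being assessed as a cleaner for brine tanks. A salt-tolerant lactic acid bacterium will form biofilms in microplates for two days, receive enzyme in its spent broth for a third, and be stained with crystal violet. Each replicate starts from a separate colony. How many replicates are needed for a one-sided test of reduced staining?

False replication is no concern, since the cultures are independent. The test, however, assumes that digestion can move an indirect signal only one way. A stain reports mass multiplied by uptake per unit mass, and cutting a material may increase its uptake without releasing it.

In such biofilms, protease and periodate can both deepen staining, perhaps because the layer slackens but stays attached. However many replicates were used, the proposed test would report that change as "no reduction", and enzymatic cleaning might be abandoned altogether.

Size the experiment for a two-sided test, using the variance from a pilot with complete-buffer controls and cell-free blanks. Reserve parallel wells for attached cell counts, since more colour without more cells points to altered dye binding. Budget for a DNase I arm as well. DNA may hold even a two-day-old film together, and DNase can reduce staining in salty spent broth, although the pilot must confirm this for the strain in hand.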